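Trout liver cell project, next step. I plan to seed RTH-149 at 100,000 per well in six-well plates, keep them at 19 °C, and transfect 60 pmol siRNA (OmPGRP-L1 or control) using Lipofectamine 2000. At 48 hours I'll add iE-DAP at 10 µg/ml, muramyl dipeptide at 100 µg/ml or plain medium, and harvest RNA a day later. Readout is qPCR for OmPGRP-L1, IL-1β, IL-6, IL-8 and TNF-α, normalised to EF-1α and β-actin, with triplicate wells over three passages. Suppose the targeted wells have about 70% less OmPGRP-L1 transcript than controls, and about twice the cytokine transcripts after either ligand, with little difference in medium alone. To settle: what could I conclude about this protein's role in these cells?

I'll follow the siRNA in first. Lipid and double-stranded RNA can stimulate innate responses in fish cells, and a PGRP gene could respond to that. But the control wells receive the same lipid and the same amount of duplex, so a sequence-independent effect should occur in both arms. It could shift their shared baseline, but it wouldn't create a 70% difference between them. The similar cytokine levels in plain medium also argue against the targeting duplex simply being more inflammatory.

Once inside, the siRNA could also silence another transcript through a partial match, which the control sequence wouldn't reveal. To explain this result, that transcript would have to restrain ligand-induced cytokines while leaving basal levels alone. With a single sequence I can't exclude that, but the measured loss of a peptidoglycan recognition protein's transcript is the more economical explanation for altered responses to peptidoglycan fragments.

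Then I go from transcript to protein. Existing protein may linger at 19 °C, so 70% less RNA at harvest needn't mean 70% less protein when the ligands arrive. That would tend to shrink the effect, however, and wouldn't produce a doubling. At the last step, losses during RNA extraction should affect the cytokine and reference transcripts alike.

I would conclude that OmPGRP-L1 most likely acts as a negative regulator of the inflammatory response to iE-DAP and muramyl dipeptide in RTH-149 cells, limiting IL-1β, IL-6, IL-8 and TNF-α transcripts at 24 hours, with little basal effect at this depth of knockdown. That fits a damping of NOD1- and NOD2-type responses, although it doesn't show whether the protein removes ligand or acts on signalling, or whether secreted cytokines change. A second, non-overlapping siRNA giving the same pattern would be the most useful confirmation.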